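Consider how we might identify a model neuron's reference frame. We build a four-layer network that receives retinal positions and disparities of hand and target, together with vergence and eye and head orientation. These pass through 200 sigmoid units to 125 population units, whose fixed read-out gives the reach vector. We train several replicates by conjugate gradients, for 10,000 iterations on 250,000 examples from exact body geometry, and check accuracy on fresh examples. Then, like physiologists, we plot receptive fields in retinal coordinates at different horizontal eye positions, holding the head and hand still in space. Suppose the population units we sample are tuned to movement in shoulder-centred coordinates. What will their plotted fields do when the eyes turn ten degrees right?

I picture myself as one of these population units, firing most for a particular reach vector relative to the shoulder. The eyes turn ten degrees right. The hand hasn't moved, but its retinal direction is now ten degrees further left, and the hidden units combine this with the new eye position, so my starting point is unchanged. I have no memory or adaptation, so waiting between probes does nothing to me. A target at my old best retinal location now lies further right in space and calls for a different reach. To get my preferred reach back, I need it ten degrees further left relative to gaze.

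Could my behaviour, especially in depth, just reflect having 200 hidden units? That number could affect my residual errors and how the hidden layer mixes disparity with vergence. But changing this prediction would take errors of several degrees, at odds with my stated tuning, and errors shared across units would show up on fresh examples.

So I expect the plotted fields to shift about ten degrees left in retinal coordinates, equal and opposite to the eye rotation, a slope near −1. They stay fixed in space, with roughly unchanged shape and height.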